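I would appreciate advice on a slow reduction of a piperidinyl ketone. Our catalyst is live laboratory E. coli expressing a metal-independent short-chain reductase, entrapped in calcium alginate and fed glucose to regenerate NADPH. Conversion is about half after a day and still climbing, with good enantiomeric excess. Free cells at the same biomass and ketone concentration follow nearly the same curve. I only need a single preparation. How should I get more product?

A hasty diagnosis would blame the calcium and have you remake perfectly serviceable beads with zinc. That switch is worth trying when Candida parapsilosis reduces a sluggish ketone with isopropanol, where fresh zinc beads can give considerably more product. The explanation is unproven, but that yeast has a zinc reductase that can also recycle its own cofactor, so it may benefit from the metal without needing to stay alive.

Your reductase uses no metal, and your NADPH comes from glucose metabolism, which a long soak in zinc chloride could damage. Your matched free cells also show that the gel is costing you little. Stay with calcium alginate and optimize in the ordinary way.

Since product is still forming, extend the reaction to 48 hours, keeping glucose available and the pH steady. Alongside it, run a flask with twice the bead loading at the same ketone concentration. Sample both until conversion levels off, check the enantiomeric excess again, and use whichever condition reaches your target more conveniently.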